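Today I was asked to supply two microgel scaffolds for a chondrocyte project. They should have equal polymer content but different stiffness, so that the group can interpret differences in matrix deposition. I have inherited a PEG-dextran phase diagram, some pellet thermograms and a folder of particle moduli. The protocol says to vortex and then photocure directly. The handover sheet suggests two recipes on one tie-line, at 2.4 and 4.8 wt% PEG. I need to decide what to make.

I must match overall PEG, P, between the two scaffolds before anything else. A shared tie-line only guarantees matching droplets at equilibrium. Our droplets gel just after vortexing, apparently while partly homogenized, so I expect the 4.8% recipe to give more polymer. That would confound the cell experiment.

First I will calibrate with 2.4, 3.6 and 5.0% PEG, spaced widely because pellet content changes less than proportionally. The diagram will tell me how much dextran keeps each well into the two-phase region, with more dextran-rich than PEG-rich phase.

I will time the transfer to the lamp and keep it brief. A forgotten tube could come out richer in polymer or yield almost nothing.

After washing, swelling and uniform packing, I will divide each pellet's mass loss at about 350–425 °C by its wet mass. A straight line against P, with a free intercept, lets me interpolate a working concentration. These values count water between particles, so I cannot report them as internal concentrations.

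Then I will hold P there and vary dextran. This shifts the dextran-rich to PEG-rich volume ratio, VR = [(Pt − P)/(P − Pb)] × (ρt/ρb). Pt and Pb are PEG levels in the PEG-rich and dextran-rich phases, and I will use 1.0 and 1.1 g/mL for their respective densities. These batches also test my premise, since they lie on different tie-lines yet should give similar pellets. If they follow Pt, we may be closer to equilibrium than I think.

Next I will regress modulus on P and VR and predict formulations left out of the fit. Higher VR should mean softer particles, possibly through cross-linker partitioning. Individual moduli are noisy, so I will promise a useful difference only after rheology on annealed scaffolds.

The basis for all this is thin. I will recalibrate outside roughly 2–5% PEG and 22–39% dextran, and will not carry it over to slow gelation, microfluidic droplets or pre-equilibrated phases.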